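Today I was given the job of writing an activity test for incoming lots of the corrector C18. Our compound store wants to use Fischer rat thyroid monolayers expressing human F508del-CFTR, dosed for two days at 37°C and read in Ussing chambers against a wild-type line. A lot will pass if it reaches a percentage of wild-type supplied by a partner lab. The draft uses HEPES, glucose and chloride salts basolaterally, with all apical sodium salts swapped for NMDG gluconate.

As drafted, my test could reject perfectly good compound. Corrected F508del gives less current without bath phosphate, whereas the wild-type reference is unaffected. With the related corrector lumacaftor, I'd expect to lose around three quarters of the signal in these cells, and C18 rescue suffers as well.

I need two changes together. Both chambers get 2.4 mM KH₂PO₄ and 1.24 mM K₂HPO₄, and the apical substitute becomes sodium gluconate. Adding phosphate alone would fail, because it only helps when apical sodium is present.

The preparation sheet will subtract 4.9 mM potassium from the other salts, keep calcium stock apart from phosphate, and require a clear solution at pH 7.4 and 37°C. Each lot's score will be 100 times its CFTRinh-172-sensitive current divided by wild-type's, listed beside vehicle, all in identical solutions.

I'll also ask which buffer produced the partner's threshold. The effect has little independent confirmation, so I'll run a trusted lot with and without phosphate at equal potassium, chloride and pH before we settle the pass mark.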